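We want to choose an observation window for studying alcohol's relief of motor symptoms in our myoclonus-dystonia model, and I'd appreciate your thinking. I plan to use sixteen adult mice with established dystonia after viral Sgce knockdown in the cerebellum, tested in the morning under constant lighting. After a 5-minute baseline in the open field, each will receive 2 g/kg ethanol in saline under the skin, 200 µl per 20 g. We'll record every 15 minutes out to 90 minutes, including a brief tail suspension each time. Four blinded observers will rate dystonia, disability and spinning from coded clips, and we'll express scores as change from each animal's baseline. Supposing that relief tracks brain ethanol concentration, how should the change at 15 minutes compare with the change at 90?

The improvement should be clearly larger at 15 minutes than at 90, although some relief will probably remain at the end.

Ethanol is absorbed quickly from under the skin and equilibrates with the brain within minutes. At 2 g/kg, I would expect a peak of roughly 150–220 mg/dl at around 15–30 minutes, so your first recording should fall at or near it. Mice then clear ethanol at a fairly constant rate, roughly 60–90 mg/dl per hour, leaving perhaps a third to a half of the peak at 90 minutes. The scores need not shrink in exact proportion, because the scales are ordinal and have a floor.

Could handling or growing familiarity with the arena lower the scores by themselves? To reverse this comparison, they would have to produce either a late improvement large enough to offset losing half the ethanol, or something equally substantial in animals whose dystonia is already established. That is unlikely. Habituation might reduce movement and spinning somewhat, narrowing the gap, but each tail suspension provokes the symptoms afresh. The stress of injection tends to aggravate dystonia, so it is also a poor candidate for creating early relief. Improvement followed by a return towards baseline would fit falling ethanol levels well.

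I would use 15–45 minutes as the main observation window and keep the later recordings to show the effect wearing off.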